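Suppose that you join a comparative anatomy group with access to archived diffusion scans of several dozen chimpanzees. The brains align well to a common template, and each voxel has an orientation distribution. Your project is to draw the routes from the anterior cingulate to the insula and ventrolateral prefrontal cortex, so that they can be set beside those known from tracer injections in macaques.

Remember that a blank map need not mean absent axons. In humans, big front-to-back bundles dominate deep frontal white matter and divert streamlines from these sideways routes. If you see that pattern here, take each aligned voxel in the crossing, compute each direction's standard deviation across animals, and divide every animal's amplitude by it. Weak, consistent directions can now compete. Then track again with the same settings. This is unvalidated in chimpanzees and with multi-tissue deconvolution, so compare the trajectories with tracer anatomy and show both maps.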